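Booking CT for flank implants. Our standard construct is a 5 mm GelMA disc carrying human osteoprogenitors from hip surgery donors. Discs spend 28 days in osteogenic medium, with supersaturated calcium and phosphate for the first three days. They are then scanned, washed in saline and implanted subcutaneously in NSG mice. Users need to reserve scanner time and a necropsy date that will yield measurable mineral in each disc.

These discs enter the mouse without BMP-2. Their mineral may therefore be resorbed by about week 5, and the customary two-month endpoint can yield nothing to measure.

1. Book scans for days 7, 14 and 21, with necropsy by day 21, because mineral is most likely to be detectable then.

2. Keep the preimplantation scan as the baseline. The calcium and phosphate treatment improves early visibility but does not guarantee persistence.

3. Pilot each new donor or gel with weekly scans through day 35, since the window is thinly documented and may vary. Fix the threshold and include a hydroxyapatite phantom so that sessions are comparable.

4. Compute retention as current volume times mean mineral density, divided by the same product at baseline. Bring necropsy forward if retention falls substantially before day 21.

5. Stain explants for mineral, because CT identification needs confirmation.

6. For longer projects, add BMP-2 at surgery to induce lasting bone. Check the mineral's origin if it matters, since host cells may contribute.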